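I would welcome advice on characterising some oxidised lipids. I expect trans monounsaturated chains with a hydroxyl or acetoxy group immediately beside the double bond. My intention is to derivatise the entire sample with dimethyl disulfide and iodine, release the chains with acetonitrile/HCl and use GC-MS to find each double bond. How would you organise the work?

Divide the sample first. Some acetates of this type form mainly two isomeric mono(methylthio) thioethers, so the usual reading could misplace bonds or double your compound count. A free alcohol can give the normal bis adduct, as one is known to after a day, but your hydrolysis destroys that adduct.

Acetylate one portion, derivatise for four days at room temperature, and take only the three-carbon allylic unit from its thioethers. Hydrogenate the other, then hydrolyse, acetylate and methylate both. Place the oxygen from the saturated keto and acetoxy chains, and assign the double bond to the unit's remaining two carbons.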